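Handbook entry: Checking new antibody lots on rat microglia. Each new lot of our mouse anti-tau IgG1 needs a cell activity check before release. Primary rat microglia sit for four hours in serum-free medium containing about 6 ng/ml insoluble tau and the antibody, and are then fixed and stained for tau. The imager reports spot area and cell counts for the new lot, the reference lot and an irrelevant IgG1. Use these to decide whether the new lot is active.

1. Calculate S, the above-background tau spot area per viable cell, so cell loss cannot mimic activity.
2. Score each lot as 1 − S(lot)/S(irrelevant IgG1). Staining reflects uptake minus degradation, so active antibody can halve it.
3. Investigate bright lots before releasing them. Complexes that miss Fcγ receptors can still enter but clear poorly, roughly doubling staining.
4. Block these receptors in parallel wells with a rat-reactive reagent. A rebound supports receptor-driven clearance. Confirm this with the reference lot first, because the expected direction rests on limited mouse evidence.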